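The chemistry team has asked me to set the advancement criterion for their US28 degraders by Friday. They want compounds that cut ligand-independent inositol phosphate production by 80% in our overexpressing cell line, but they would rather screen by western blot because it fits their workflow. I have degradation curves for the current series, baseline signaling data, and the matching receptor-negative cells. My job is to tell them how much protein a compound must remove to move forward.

The natural first try is to require 80% degradation for 80% inhibition. That would advance compounds that leave most of the signaling intact, because US28 acts as if it has a large reserve. I should expect roughly half the activity even after 90% degradation.

I can approximate the signal fraction as S = R(1 + K)/(R + K), with R the protein fraction and K the expression giving half the plateau. Rearranging gives R = SK/(1 + K − S). For S = 0.2 and a provisional K of 0.1, R is about 0.02, meaning 98% degradation.

Even that could be too lenient. This K is weakly supported, and the curve may understate activity at trace expression. I will titrate a degrader, measure protein and label-normalized inositol phosphates together, subtract the receptor-negative background, and fit our own curve. Diluted lysate will tell me whether we can even see 2%.

My Friday answer will be that blots can shortlist compounds, but advancement requires measured inhibition, even when the band disappears.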